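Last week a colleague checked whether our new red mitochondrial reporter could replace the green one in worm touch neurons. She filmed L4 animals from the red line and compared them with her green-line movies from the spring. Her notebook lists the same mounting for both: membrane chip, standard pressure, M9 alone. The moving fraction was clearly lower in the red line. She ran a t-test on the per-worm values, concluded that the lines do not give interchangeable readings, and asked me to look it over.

The natural first step is a two-sample test on per-worm fractions, just as she did, and I see no reason to replace it. Archived controls cause trouble when they were paralyzed with levamisole and the newer animals were not. The drug can roughly double the share of mitochondria in motion, making a sound new line look deficient. Her notebook shows M9 alone in the same chip on both occasions, so a paralytic cannot have produced this gap.

The rest is ordinary review. She should state the axonal region, movie duration and movement cutoff used for both lines, and add a confidence interval to the difference. Treating each worm as one observation was correct, since mitochondria sharing an axon are not independent.

Her conclusion is also suitably modest. Moving mitochondria tend to be small and faint, so a dimmer reporter could miss them, or the transgene could affect transport itself. Either would make the readings unsuitable for mixing. I would accept the analysis and finish the current project with the green line.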